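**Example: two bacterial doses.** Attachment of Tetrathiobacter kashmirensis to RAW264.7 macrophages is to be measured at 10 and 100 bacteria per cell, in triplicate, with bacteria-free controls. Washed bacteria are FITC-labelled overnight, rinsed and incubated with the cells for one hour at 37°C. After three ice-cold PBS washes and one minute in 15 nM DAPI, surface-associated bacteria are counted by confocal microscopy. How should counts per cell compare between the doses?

FITC reacts with amines on the bacterial surface, so overnight labelling could alter how sticky the bacteria are, and washing may leave a few loosely held ones behind. Could either effect change the comparison? Both doses come from the same labelled preparation and receive the same washes, so any change in stickiness per bacterium applies to both. To erase the difference, binding would have to be saturated at only 10 bacteria per cell, which is unlikely when a macrophage has room for many more and only part of the inoculum reaches it within an hour. Three washes remove most free bacteria, and confocal imaging distinguishes those on cells from those lying on the glass. These effects would matter for a claim about a specific adhesin, but they should not change the ranking of the doses.

**Counts per cell should be clearly higher at 100 bacteria per cell than at 10.** Ten times the concentration gives about ten times as many encounters, so the increase should be several-fold to roughly tenfold, falling short of proportionality if binding sites begin to fill. For illustration, if 5% of the added bacteria were scored at the surface, the means would be 0.5 and 5 per cell. At the low dose many cells would carry none, while at the high dose most would carry several. The bacteria-free controls should show essentially no green, bacterium-shaped particles.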